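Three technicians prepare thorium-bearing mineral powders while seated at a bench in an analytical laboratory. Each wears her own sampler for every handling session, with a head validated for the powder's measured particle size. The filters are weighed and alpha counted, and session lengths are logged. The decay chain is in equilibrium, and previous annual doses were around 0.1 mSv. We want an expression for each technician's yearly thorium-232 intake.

The usual calculation multiplies air concentration by volume breathed, and it fails when a job average from inefficient samplers stands in for someone's own exposure. Highly exposed workers then need urine or lung checks. Here, each technician's every session is measured with a validated head, so that substitution never occurs.

A sampler drawing volume V through air with alpha concentration C collects activity CV. The deposit absorbs some alpha particles. For dust loading L in mg/cm², the percentage lost is approximately P = 30.3L − 4.90L² + 0.283L³. If A is the measured activity in Bq after the usual counter calibration and blank subtraction, then C = A/[V(1 − P/100)], with V in m³.

Seated work is light, so in t hours a technician breathes about 1.2t m³ and inhales 1.2Ct Bq of alpha activity. At equilibrium, the chain produces six alpha decays for each thorium-232 decay. Her session intake is therefore 1.2Ct/6, or 0.2Ct Bq.

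Sum her sessions over the year and report the total. At these doses, bioassay would struggle to distinguish work exposure from background, and the corrected air result is the right estimate.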